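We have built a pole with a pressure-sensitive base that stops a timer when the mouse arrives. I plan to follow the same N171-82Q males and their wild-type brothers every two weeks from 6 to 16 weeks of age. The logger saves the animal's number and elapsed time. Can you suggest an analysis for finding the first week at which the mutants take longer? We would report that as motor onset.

Waiting for slowing could date onset too late. Young N171-82Q mice can descend faster than controls despite rotarod deficits, as can BACHD mice from 2 to 12 months. Your males may turn slow only around 14 weeks, and your timer accepts a fall as a finish.

Film every trial and tally slides and falls. Test the genotype difference in both directions at each age, accounting for repeated measurements, and judge onset from errors and rotarod performance alongside time. Reports conflict across labs, and retesting may alter the pattern, so try your schedule on a pilot group first.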